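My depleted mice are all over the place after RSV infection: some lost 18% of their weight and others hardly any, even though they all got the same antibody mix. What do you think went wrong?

My best bet is uneven intranasal delivery. Lightly anesthetized mice swallow or sneeze out the inoculum, and RSV weight loss depends strongly on lung dose. Use consistent isoflurane depth, give 50 µL with the mouse upright, and keep freshly thawed virus on ice, alternating between groups.

Next is incomplete depletion from missed intraperitoneal injections. T cells drive much of RSV weight loss, so your sickest mice may be the poorly depleted ones. Check blood or lung by flow with noncompeting clones, and give two doses before infection next time.

Your isotype controls are the quickest clue: similar scatter points to inoculation, while tight controls point to depletion. Also plot loss against cage, sex and starting weight. If nothing explains it, pilot five mice and check day 4 lung titers for consistency.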